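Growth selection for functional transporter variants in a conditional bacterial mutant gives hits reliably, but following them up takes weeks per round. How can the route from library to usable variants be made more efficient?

Do the follow-up on pools, and isolate clones only at the end. Much of the time usually goes on separating real variants from host suppressors, which one bulk transfer can do for every hit at once.

Scrape the selection plates, move the variants into a fresh parent strain and select again. Recloning just the coding region by high-fidelity PCR leaves behind both chromosomal suppressors and vector mutations. Carry the unmutated gene alongside, since a large rise in survival over that control shows that rescue travels with the gene.

Sequence the starting and selected pools, using long reads if mutations are far apart, and prioritise enriched changes that recur in independent libraries. Then rebuild five to ten candidates directly in the final strain background, and confirm them by spot dilutions and sequencing. If you select by inducing a pathway's first enzyme so that trapped intermediates kill the cell, weak variants may pass there yet fail at that enzyme's native expression. In that case, before shortlisting, reselect the pool in a transporter depletion strain with the enzyme under its own promoter.

If rescue is weak, shuffle or remutagenise the pool and select at lower transporter expression before characterising anything. If suppressors dominate, add a second copy of whichever gene they usually inactivate. Liquid competition saves plates when you only want the fastest growers, whereas plates preserve more diversity. With only a dozen hits, sequencing colony PCR products and retransforming in parallel is simpler.

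Freeze every pool, so that an overly harsh round costs only a few days.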